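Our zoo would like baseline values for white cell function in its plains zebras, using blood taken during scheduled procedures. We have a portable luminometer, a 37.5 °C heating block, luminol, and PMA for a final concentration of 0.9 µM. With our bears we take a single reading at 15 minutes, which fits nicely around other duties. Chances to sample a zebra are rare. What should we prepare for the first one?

Assign someone to stay with the tubes and read them every 5 minutes for a minimum of an hour and a half. Your single reading lands near the peak for bears. Zebras are close relatives of horses, whose blood takes around 50–60 minutes to reach its brightest under your conditions. A 15-minute value could thus make a healthy zebra seem barely responsive.

Treat the horse figure as a rough guide. Support for it is sparse, and some of the delay may come from assay conditions. Plot the first zebra's values as they arrive, and keep going beyond 90 minutes unless a sustained fall is visible. Do this for several animals before fixing a standard duration, and recheck whenever you alter the temperature or PMA concentration.

Bring enough battery power for an extended run. Set up heparinized whole blood within half an hour of collection, shield it from light, and prepare a matching tube without PMA. Save blood for a neutrophil count, so that you can express each baseline as a full curve of light per cell.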